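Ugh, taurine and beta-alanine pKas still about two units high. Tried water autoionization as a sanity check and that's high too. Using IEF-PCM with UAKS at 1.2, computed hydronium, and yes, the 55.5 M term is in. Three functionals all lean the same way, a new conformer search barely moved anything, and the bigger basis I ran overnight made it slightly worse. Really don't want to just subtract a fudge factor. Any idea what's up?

My best bet is IEF-PCM itself, which tends to put amino acid pKas high with that cavity and computed hydronium. The likely reason is how it handles electron density escaping the cavity, especially for anions and zwitterions. Changing functionals or conformers won't repair that.

First spend five minutes on how the water term enters, because log(55.5) is 1.74, suspiciously close to your error. With every species at 1 M, subtract 1.74 from ΔG/1.364 (kcal/mol, 25 °C) for an acid reacting with one water. For autoionization, subtract it twice to compare with 14.0, or once to compare with 15.7.

If that is right, rerun the single points, including water and hydronium, using D-PCM with explicit escaped-charge compensation. In Gaussian 09, use M062X/6-311++G(d,p) SCRF=(DPCM,Solvent=Water,G03Defaults,Read), with Radii=UAKS, Alpha=1.2, Surface=SES and ICOMP=4 in the additional PCM section. The benefit depends on the compensation, so confirm that the output shows it, along with the nonelectrostatic terms. Keep the basis moderate, since UAKS was fitted with small ones.

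This may not carry over to taurine's sulfonate, so check both ammonium pKas. Experiment puts taurine near 9.1 and beta-alanine near 10.2. Hydronium, which a continuum tends to undersolvate, cancels in the difference, so getting about 1.1 suggests any remaining error is a shared offset. Autoionization is a less clean test because hydroxide has its own large solvation error, and it may stay one or two units high.

If an offset remains, use proton exchange with a similar acid. Run glycine with identical settings, calculate ΔG for transferring a proton from your acid to glycine's corresponding base, and add ΔG/1.364 to its experimental pKa, using 9.78 for the ammonium group or 2.35 for the carboxyl group. This needs no fitted parameter, and it eliminates both hydronium and the water term.

For absolute values, keep computed hydronium. Substituting the experimentally based aqueous proton free energy (-270.3 kcal/mol, with no 55.5 M term) may spoil the error cancellation.

Should the error survive the glycine reference, confirm that the zwitterions stayed intact during optimization in solvent. Then try SMD, still relative to glycine, with two or three explicit waters per charged group, keeping the same total number on each acid and its conjugate base.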